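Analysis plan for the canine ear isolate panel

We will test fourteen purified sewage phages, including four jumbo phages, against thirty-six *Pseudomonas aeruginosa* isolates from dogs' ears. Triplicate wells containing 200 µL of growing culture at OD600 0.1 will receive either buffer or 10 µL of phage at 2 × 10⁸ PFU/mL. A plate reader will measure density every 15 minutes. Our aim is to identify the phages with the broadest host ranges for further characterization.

The primary outcome will be the area under each 24-hour infected curve divided by that of the matching buffer control. We will not select on the conventional virulence index. It ends at the control's plateau, before some jumbo phages lyse, and could eliminate candidates that suppress many isolates.

Ratios below 0.8 will be classed as sensitive. We adopt this duration and threshold as workable conventions, without claiming superior accuracy. Speed will be tabulated separately as the first reading at which the cumulative ratio is under 0.8. All plots will be reviewed for transient lysis masked by regrowth.

Every pair will also be tested by spotting serial dilutions from 10⁹ PFU/mL, since plaques can reveal hosts missed in liquid. Top agar will be 0.5%, or 0.3% for the jumbo phages, allowing for slow plaque growth and mucoid overgrowth. Absent jumbo plaques will not exclude a host.

Liquid-only hits will be listed as unconfirmed, because prophage induction might reduce density even with purified phage. We will advance phages on their 24-hour breadth together with their plaque results, however late they lyse.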